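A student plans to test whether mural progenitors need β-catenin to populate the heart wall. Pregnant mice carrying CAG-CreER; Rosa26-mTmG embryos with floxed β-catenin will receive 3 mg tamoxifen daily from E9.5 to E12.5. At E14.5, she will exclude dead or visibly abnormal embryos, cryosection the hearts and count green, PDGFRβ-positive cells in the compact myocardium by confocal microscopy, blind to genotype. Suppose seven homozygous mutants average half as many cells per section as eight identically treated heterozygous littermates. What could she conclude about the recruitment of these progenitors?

The count responds to how many cells have recombined the reporter, express PDGFRβ and lie within the sectioned compact myocardium. Because CAG-CreER is ubiquitous, green does not identify a progenitor lineage. Four tamoxifen doses will also delete β-catenin widely in cardiomyocytes, epicardium, endothelium and the rest of the embryo.

The useful question is what would appear if mural progenitors had no need for β-catenin at all. Cardiomyocytes need it for normal compact-layer growth, and endothelium uses it in vascular development. Mutants could therefore have a thinner wall with fewer coronary vessels to attract and support mural cells. A wall with half the area gives half the count at unchanged density, so this effect could readily explain the entire result.

General delay adds to the problem. Mural cells are only beginning to populate the wall around E13.5 to E14.5, so a lag of roughly half a day to a day could plausibly halve their number. Such a lag is credible after widespread deletion and can pass an external inspection. Heterozygous littermates control for tamoxifen and Cre exposure, but not for these consequences of the deletion.

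She could conclude only that widespread β-catenin loss leaves fewer labelled PDGFRβ-positive cells per section at E14.5. This does not establish defective recruitment or a requirement within the progenitors. She should stage the embryos independently, measure compact-layer area and express counts per area and per vessel length. Testing the hypothesis itself requires deletion restricted to the progenitor lineage, with wall growth and coronary development checked, and with proliferation and death measured to distinguish them from failed entry.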